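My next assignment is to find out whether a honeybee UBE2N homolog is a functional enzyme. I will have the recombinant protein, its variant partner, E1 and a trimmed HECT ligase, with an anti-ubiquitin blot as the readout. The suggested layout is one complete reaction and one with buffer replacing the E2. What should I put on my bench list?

I should add a folded, separately purified active-site cysteine-to-alanine mutant, matched in concentration to the wild type. A blank buffer lane cannot prove transfer, since a truncated human HECT ligase can smear with a cysteine-lacking variant. The evidence is slim, so for my bee protein this is only a risk.

I will look for a reducible E2–ubiquitin band with partner and ligase left out. Ligase reactions will go both with and without partner, and I will check monoubiquitination and free chains before scoring any as negative. I will report transfer only if I see both charging and cysteine-dependent product.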